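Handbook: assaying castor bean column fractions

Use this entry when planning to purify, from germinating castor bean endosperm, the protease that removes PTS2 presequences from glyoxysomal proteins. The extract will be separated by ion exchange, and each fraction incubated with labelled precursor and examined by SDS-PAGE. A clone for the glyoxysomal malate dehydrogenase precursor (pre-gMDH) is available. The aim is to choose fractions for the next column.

The customary approach is to pool the peak of pre-gMDH cleavage, but that risks purifying the wrong enzyme. Correct cleavage of this precursor has also been attributed to a protease unrelated to the processing enzyme DEG15. Arabidopsis DEG15 from E. coli reportedly cuts it without maturing thiolase or citrate synthase, which is further reason to check castor fractions.

1. Assay fractions against pre-gMDH, thiolase precursor and citrate synthase precursor. This is the essential step, because the first cut alone cannot establish specificity.
2. Include column-buffer and inactivated-fraction controls, so that bands arising from the substrate mixture are not counted.
3. If a peak cuts only pre-gMDH, retest it beside non-denatured cotyledon extracts of wild-type and deg15 knockout Arabidopsis. Processing by the wild type alone shows that the other substrates work, and that the peak lacks the activity or a needed factor.
4. If the wild type fails or the knockout matches it, record that substrate's result as inconclusive, since it has no valid positive control. Pursue the question in plants.
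5. Pool and carry forward the fractions that give all three mature-sized products absent from the controls.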